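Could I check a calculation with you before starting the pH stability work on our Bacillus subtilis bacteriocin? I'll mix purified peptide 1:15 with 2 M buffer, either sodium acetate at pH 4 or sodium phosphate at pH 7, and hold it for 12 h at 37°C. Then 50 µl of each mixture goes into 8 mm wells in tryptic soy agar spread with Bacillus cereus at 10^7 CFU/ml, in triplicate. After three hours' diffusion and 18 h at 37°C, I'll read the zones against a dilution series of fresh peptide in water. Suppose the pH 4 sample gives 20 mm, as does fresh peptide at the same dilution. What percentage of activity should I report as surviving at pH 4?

Reading activity from a well diffusion curve assumes that the peptide is the only inhibitor in the well. That holds for antimicrobials in water or dilute, harmless buffer, where the agar sets the pH experienced by the indicator. Here the standards are in water, but the treated sample is almost entirely 2 M buffer.

A 1:15 mixture contains about 1.9 M total acetate. With a pKa of 4.76, about 85% is undissociated at pH 4, giving 1.6 M acetic acid, roughly twice the strength of table vinegar. This form crosses bacterial membranes and acidifies the cytoplasm. Each 50 µl well receives about 94 µmol of total acetate, including 80 µmol of acid.

The question is whether diffusion and the medium can make that harmless. A 20 mm zone in agar roughly 4 mm deep occupies about 1.3 ml, so the acid load averaged over the whole zone would be around 60 mM. Some will spread farther and some will be neutralised, but tryptic soy agar is only modestly buffered, and several millimolar undissociated acetic acid can inhibit B. cereus. Buffer alone could therefore plausibly produce a zone comparable to the one observed, even if all the peptide had been destroyed. The pH 7 sample cannot control for this, and its nearly 1.9 M phosphate may be inhibitory too.

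No surviving percentage can be reported from this result. The curve would return 100%, but the matching 20 mm zones do not establish that. Repeat the incubation in roughly 20–50 mM buffer, neutralise before loading, and prepare the fresh standards in the same final buffer. Include identically treated peptide-free wells, which should give no zone. Subtracting a buffer zone from the present result would not work, because zone diameters are not additive.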